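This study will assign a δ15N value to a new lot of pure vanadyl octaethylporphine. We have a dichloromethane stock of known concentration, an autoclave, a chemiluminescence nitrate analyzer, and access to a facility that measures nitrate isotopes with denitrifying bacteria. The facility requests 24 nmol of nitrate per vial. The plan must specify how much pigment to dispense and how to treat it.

Most analysts would irradiate first, or load extra pigment to offset the poor yields reported for persulfate alone. Those yields probably reflect insufficient base, and strongly alkaline reagent converts this compound almost completely. We will therefore dry just 6 nmol per vial, allowing four nitrogens per molecule, and omit irradiation. Each vial will receive 1 mL of 0.05 M potassium persulfate in 0.5 M sodium hydroxide and be autoclaved, tightly capped, for 55 minutes at 120°C. Because the supporting evidence is narrow, we will verify yield and δ15N against irradiated splits.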